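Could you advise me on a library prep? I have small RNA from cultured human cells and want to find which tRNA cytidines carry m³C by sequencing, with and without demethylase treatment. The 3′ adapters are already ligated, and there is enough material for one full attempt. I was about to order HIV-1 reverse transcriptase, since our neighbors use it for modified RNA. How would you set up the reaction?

Use ProtoScript II in its supplied buffer with 1 mM dNTPs and 10 mM DTT. Incubate for one hour at 42 °C, then 16 hours at 35 °C, although the overnight benefit is unproven. Despite its M-MuLV ancestry, this enzyme crosses m³C and misincorporates heavily, leaving mainly C-to-T changes. HIV-1 RT's generally low fidelity does not predict its behavior at this base, where you should expect it to give more stops and slightly fewer mutations. That ranking may shift with sequence or buffer, so check it on a synthetic m³C oligo before spending your sample.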